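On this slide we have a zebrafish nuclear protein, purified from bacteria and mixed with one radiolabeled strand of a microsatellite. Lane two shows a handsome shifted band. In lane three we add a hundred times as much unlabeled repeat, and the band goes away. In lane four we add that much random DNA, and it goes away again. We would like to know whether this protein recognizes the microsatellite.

It still might, and very selectively. At a hundred to one, even DNA that binds tenfold worse can steal roughly ninety percent of your signal. And remember that a microsatellite has two strands, while we offered only one. The other could bind far better.

So before you say "nonspecific," put each strand, the duplex and matched scrambled controls on a surface plasmon resonance chip. Titrate the protein, find the concentration giving half-maximal equilibrium binding for each, and compare those apparent dissociation constants. Their ratios tell you what the protein prefers.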